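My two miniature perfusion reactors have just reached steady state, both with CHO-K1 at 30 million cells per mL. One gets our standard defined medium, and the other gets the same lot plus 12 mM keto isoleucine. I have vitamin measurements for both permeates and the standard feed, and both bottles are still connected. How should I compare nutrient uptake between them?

Your permeate contains whatever survived first the bottle and then the reactor. With keto isoleucine present, much of the riboflavin can disappear in the bottle, whereas thiamine is essentially preserved despite some adduct formation. Borrowing the standard feed's value would then inflate uptake and hide unequal nutrition.

Support for this is narrow, so test your own bottles. Sample both now and assay riboflavin by standard addition. For each reactor, calculate (its feed concentration − its permeate concentration) × perfusion rate ÷ viable cell density. Discount any chemical loss inside the vessel, estimated from cell-free medium kept under reactor conditions.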